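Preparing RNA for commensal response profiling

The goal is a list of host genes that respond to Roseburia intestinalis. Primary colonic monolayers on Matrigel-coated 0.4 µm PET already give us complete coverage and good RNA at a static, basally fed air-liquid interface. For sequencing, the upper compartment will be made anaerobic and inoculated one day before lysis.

1. Change the support first. Standard inserts can shed cells during anaerobic coculture, so the gene list could mainly reflect injury.
2. Activate 8 µm PET with plasma, aminosilane, and glutaraldehyde to anchor collagen.
3. Gel 200 µL of neutralized 1 mg/mL collagen I per 12 mm circle, then dry at 40 °C for at least 5 hours. Large pores alone prevent confluence.
4. Rinse, mount, disinfect, and coat with 1% Matrigel for seeding.
5. Confirm whole-membrane coverage after a pilot exposure, since evidence is thin.
6. Sequence matched bacteria-free controls, because the support itself raises IL-8.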